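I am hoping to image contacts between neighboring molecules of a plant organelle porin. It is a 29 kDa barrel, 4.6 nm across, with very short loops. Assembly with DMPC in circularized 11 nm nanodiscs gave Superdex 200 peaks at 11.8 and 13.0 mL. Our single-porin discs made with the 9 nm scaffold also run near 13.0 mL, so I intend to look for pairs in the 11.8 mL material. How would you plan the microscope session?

Two of your barrels span 9.2 nm, and the bilayer is only about 9 nm wide. Because the belt cannot grow, a second porin displaces lipid, probably leaving a compact oval. Your pairs may therefore be at 13.0 mL, with lipid-rich singles at 11.8 mL. Matching the 9 nm preparation does not establish copy number, since its scaffold differs.

Freeze the peaks separately and image the later one first. This order has little direct evidence behind it, so count barrels in class averages from both before committing to a full collection.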